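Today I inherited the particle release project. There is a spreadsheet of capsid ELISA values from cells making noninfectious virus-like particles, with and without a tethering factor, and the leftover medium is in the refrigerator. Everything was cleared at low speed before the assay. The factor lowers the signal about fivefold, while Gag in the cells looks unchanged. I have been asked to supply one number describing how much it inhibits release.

I first need to know what that remaining signal contains. If particles stay tethered while soluble capsid escapes, it could be mostly free protein. Fivefold is then probably a floor, and the answer might be nearer twentyfold. Not every lab finds such a gap, so I should measure ours.

I will reserve input samples, pellet equal volumes at 23,000 g for three hours, and check that pellet plus supernatant antigen matches input. My number will be pellet antigen without the factor divided by pellet antigen with it, allowing for cellular Gag.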